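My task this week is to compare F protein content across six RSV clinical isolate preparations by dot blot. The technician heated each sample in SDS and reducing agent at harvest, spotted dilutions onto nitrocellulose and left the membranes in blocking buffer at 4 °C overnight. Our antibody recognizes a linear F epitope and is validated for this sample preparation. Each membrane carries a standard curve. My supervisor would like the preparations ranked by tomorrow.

Clinical RSV and a night in the cold room make me stop and ask what has to survive for this measurement to work. Cold matters when unfixed virions must remain infectious or keep F in its prefusion shape. Many isolates do that better at 20 °C than at 4 °C, and a total F antibody will not reveal the difference. For that sort of experiment, I would use a brief hold at 20 °C until I knew the isolate could stand refrigeration.

These samples were heated in SDS and reductant before they ever reached the cold room. The particles are already disrupted and F is unfolded, so there is no prefusion structure left to protect. My antibody reads a linear epitope, and the question is simply how much F is present.

The overnight block is fine. I will add primary antibody, wash and develop as usual, then rank the preparations using background-subtracted spots within the linear range of the standards. I will report the values as total F.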